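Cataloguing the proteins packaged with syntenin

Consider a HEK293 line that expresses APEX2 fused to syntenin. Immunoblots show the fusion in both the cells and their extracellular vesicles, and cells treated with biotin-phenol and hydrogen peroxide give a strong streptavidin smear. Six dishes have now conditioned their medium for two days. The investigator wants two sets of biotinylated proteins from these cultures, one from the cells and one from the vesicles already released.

Pellet the vesicles before labelling them. Reagents added to the dish label cells but can leave vesicles without detectable biotinylation, even when they carry the fusion. Dilution is the suspected cause, and concentrating afterwards does not recover the signal.

Remove and clear the medium, concentrate it about tenfold by ultrafiltration, and precipitate the vesicles with polymer. Give the intact pellet 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Quench before lysis, and label the cells separately. Because the evidence is limited, verify labelling against a pellet given no peroxide.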